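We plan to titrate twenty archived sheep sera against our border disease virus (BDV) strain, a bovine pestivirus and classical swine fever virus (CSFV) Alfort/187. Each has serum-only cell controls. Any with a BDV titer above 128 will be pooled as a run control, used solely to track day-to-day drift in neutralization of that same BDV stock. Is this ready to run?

Old sera raise worries about toxicity to cells, but your serum-only wells cover that.

The panel does resemble a risky one, because a single strain represents a variable species, and a selective test can overlook variants and give them the wrong identity. Sheep infected with a CSFV-related ovine pestivirus generally neutralize genotype 1 strains such as Alfort/187 less well than BDV. Without genotype 2 strains, they can be mistyped as BDV cases.

That could even be true of some of your donors. To do harm, though, it needs a decision that rests on which virus infected them. Yours rests on how well the serum neutralizes one BDV stock, which you measure directly. Cross-reacting antibodies can track drift too, and no genotype 2 result would change which sera pass.

Go ahead. Pool the qualifying sera, freeze single-use aliquots and establish the pool's usual titer over several runs.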